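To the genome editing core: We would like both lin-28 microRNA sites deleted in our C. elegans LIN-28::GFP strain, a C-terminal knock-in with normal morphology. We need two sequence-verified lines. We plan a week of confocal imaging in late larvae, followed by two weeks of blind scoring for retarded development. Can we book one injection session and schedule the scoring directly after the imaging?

Thanks for the details. Your schedule relies on one fusion both to report a protein's amount and to reproduce its action. An added domain brings physical properties of its own, which can make or break interactions. Even unattached, mNeonGreen forms spots in worm neurons, probably aggregates, that could pass for organelles.

With your fusion, the known trouble is reduced activity. After this deletion it accumulates severalfold without evidently retarding development, so your two weeks of scoring would probably produce a false negative.

Please book two sets of injections, one into the knock-in and one into untagged worms, because the tag hides this overexpression phenotype despite the parent's normal appearance. We cannot practically cross GFP away afterwards, as it sits beside the edit. Use the confocal week to measure expression in the tagged mutants and their parent. Start scoring once the untagged mutants are verified, allow time for all four genotypes side by side, and draw your developmental conclusions from the untagged lines.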